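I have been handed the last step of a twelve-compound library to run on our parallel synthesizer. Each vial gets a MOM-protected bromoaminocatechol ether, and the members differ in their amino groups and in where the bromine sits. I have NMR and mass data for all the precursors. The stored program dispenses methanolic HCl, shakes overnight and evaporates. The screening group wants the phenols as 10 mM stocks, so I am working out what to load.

I should sort these by bromine position first. Those with bromine ortho to nitrogen and para to the future hydroxyl worry me, because HCl can give both the debrominated ring and the chloro analogue. A clean result from a neighboring isomer would not clear them.

The likely chemistry is ArBr + HX ⇌ ArH + BrX. Shortening the program would still leave a chlorinating mixture, whereas HBr gives Br₂, which can put the right halogen back. So I will change the acid and flush any chloride from the lines.

Each free base goes into dry methanol at 0.1 M, with no scavenger. I will chill the block to −60 °C and slowly dose acetyl bromide at 0.30 mL per mmol, about 4 equivalents. The vials get half an hour cold, roughly 12 hours at room temperature, a conversion check and vacuum evaporation to the hydrobromides.

There is little precedent across substrates, so I will pilot small portions and search their LC-MS traces at 78 and 44 units below each ⁷⁹Br ion. I also need halide analyses before calculating stock concentrations.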